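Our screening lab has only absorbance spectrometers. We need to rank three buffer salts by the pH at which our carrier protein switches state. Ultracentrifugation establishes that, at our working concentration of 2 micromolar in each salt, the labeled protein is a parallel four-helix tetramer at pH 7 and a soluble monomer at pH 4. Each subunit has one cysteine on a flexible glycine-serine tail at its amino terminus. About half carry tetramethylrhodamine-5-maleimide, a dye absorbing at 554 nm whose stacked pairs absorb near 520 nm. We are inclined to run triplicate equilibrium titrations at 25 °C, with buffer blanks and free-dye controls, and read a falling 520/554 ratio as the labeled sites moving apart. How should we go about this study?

With half of 2 micromolar subunits labeled, we have about 1 micromolar dye, giving an absorbance of roughly 0.05 to 0.1 in a one-centimeter cell. That is modest but comfortably above the noise of a properly blanked spectrometer. Partial labeling also leaves plenty of pairs. If labels are distributed randomly, the chance that a dye has three unlabeled neighbors is one in eight, so seven in eight have a potential partner. The parallel bundle puts all four amino termini at one end, and flexible tails should let the dyes meet and stack.

Could the ratio change without the sites separating? Untethered rhodamines need far higher concentrations than 1 micromolar to pair appreciably, so stacking between separate monomers should be negligible. Tetramethylrhodamine absorbance is also largely insensitive to pH between 4 and 7, and the free-dye controls would reveal a direct effect of acid or salt. Scattering from precipitate could distort the ratio, but we already know that the protein is a defined, soluble species at both ends in every salt, which gives us little reason to expect it.

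The dye might also influence what it reports, because stacking contributes some binding energy and could hold the tetramer together to a lower pH. However, the ultracentrifugation was done on labeled protein at our working concentration, so the dyes clearly do not lock it shut. Any remaining shift comes from the same label at the same loading in all three buffers, and should move their midpoints similarly. That matters much less for a ranking than for an absolute transition pH of unlabeled protein.

I am fairly confident that a falling 520/554 ratio will mean the labeled sites are moving apart as the tetramer dissociates. We should go ahead as planned, fitting each titration between its own plateaus and ranking the salts by midpoint, with the triplicates showing which differences we can resolve.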